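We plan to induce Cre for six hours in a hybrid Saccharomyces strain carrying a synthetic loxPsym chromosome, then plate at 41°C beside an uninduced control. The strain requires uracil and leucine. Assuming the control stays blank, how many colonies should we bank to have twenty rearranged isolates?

That depends on how many come from cells that Cre really acted on, since you are collecting survivors of a harmful treatment. Growth favours whichever cells avoid a burden. Yeast marked by a jump of the mobile element Ty1, for instance, become rarer during regrowth, probably because the element's activity is costly.

Recombination likewise kills or slows cells, so those escaping it probably gain ground, and twenty colonies could leave you well short. A blank control shows only that growth needed the induction treatment. In haploid ethanol selections, as few as 25–40% may be rearranged, and why the others grow is unknown. For your hybrid, this is a suspicion to test.

Install a cassette that Cre inverts from Ura+ to Leu+, using wild-type loxP sites, and select at 41°C without leucine. Test random colonies by PCR across loxPsym sites, and sequence some negatives. Estimate the rearranged fraction as p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives. Divide twenty by that, and bank a few extra.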